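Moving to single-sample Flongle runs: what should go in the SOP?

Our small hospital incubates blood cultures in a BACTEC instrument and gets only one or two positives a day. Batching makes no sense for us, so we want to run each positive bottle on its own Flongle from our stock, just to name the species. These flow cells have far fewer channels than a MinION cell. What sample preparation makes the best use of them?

By the time a bottle signals positive, microbes usually supply most of its DNA, with human material making up around a third. That comes from growth in the bottle, whichever flow cell reads it.

A small flow cell makes host depletion tempting, but the best possible gain is still 1/(1−h), where h is the human share of bases. That means something like 1.6-fold. Meanwhile, depletion can yield impure DNA that quickly disables the few pores you have.

Write the SOP around purity. Feed 1–1.5 mL of broth directly into the BiOstic Bacteremia protocol, which includes inhibitor removal, with no extra spins or washes ahead of it. Require an A260/230 of at least 2.2 and an A260/280 of at least 1.8. Otherwise, clean with 1.8× AMPure XP beads and measure again before loading. Use the library input specified for Flongle, and drop human reads during analysis.

Those thresholds are rules of thumb from BACT/ALERT bottles and larger flow cells. Verify them with a few positives and a blank, tracking h, active pores and agreement with routine identification.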